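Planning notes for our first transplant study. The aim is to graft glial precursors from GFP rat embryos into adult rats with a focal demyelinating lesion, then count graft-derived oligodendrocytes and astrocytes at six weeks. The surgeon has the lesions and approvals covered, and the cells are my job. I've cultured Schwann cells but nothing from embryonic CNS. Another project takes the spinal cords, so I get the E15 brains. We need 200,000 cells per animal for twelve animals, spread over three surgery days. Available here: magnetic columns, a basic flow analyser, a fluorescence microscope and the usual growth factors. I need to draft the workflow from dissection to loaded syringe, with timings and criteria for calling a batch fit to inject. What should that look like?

I'd bank one expanded A2B5-positive batch for all three surgery days, after a full rehearsal. Embryonic forebrain neurons can also be A2B5-positive and PSA-NCAM-negative, so culture must finish the purification.

1. On day 0, dissect ganglionic eminences, remove meninges and digest in papain/DNase (20 minutes, 37°C).
2. Deplete PSA-NCAM-positive neuronal precursors, then select A2B5-positive cells. Stain an aliquot for TuJ1, counting only negative cells towards yield.
3. Expand for 7 to 10 days on fibronectin/laminin in DMEM/F12, N2 and FGF2 (10 ng/mL). Passage twice, discarding unattached cells, since neurons adhere and survive poorly here. Avoid PDGF-AA, which sustains them, and serum, which drives astrocyte differentiation.
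4. Freeze aliquots, confirming that one generates both lineages.
5. Thaw three days before surgery. Harvest 1.6 million cells per session, double the requirement.
6. Resuspend in HBSS at 100,000/µL, keep on ice for under three hours, and remix before loading each 2 µL.

Require at least 85% viability, 85% A2B5 positivity, no TuJ1-positive neurons among 300 cells (otherwise passage again), uniform GFP and negative mycoplasma.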